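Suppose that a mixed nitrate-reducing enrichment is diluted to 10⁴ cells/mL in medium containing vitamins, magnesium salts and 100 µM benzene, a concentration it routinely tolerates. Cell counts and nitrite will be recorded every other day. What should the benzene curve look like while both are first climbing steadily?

Solvent toxicity is an obvious concern, but this dose is tolerated. The difficulty lies in inferring one activity from community totals, which other activities can swell even when the first is absent. Pelleted Gag protein similarly suggests that non-infectious virus-like particles have formed when it may be only aggregates, probably riding on membrane fragments.

Here, organisms that leave benzene alone also add cells and nitrite. A curve calculated from either would fall too soon.

Expect the real curve to be nearly flat. Strong growth and some 0.5 mM nitrite can come first, probably supported by vitamins, although the amount depends on the culture. Benzene loss coincides with a slowing of nitrite accumulation. Measure benzene by gas chromatography against uninoculated controls, with nitrate and nitrite from the same bottles. Find where nitrite stops matching nitrate loss one-for-one, and confirm that benzene starts falling there.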